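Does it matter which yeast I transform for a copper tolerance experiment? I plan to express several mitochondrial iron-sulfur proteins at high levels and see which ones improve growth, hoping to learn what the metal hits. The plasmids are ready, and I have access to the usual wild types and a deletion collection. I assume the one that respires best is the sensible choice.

**Best answer:** Use BY4741, and compare each plasmid with empty vector at a dose that slows growth without stopping it. Its faulty Hap1 regulator is useful here: additional ferredoxin protects it from copper, whereas W303 or HAP1-repaired cells can give you a false negative, perhaps through surplus capacity. Skip the antioxidant deletions, which can wipe out the benefit or turn it into hypersensitivity. If you need a robust strain, weaken the candidate gene and look for sensitivity to low copper. This advice rests on one protein, so check your hits in both backgrounds.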